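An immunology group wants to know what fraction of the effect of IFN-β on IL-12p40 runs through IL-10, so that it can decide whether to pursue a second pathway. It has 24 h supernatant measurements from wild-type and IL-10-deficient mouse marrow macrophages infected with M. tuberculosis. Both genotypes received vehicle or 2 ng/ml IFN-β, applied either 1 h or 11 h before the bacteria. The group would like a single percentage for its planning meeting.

Most people would first average the treated wells, subtract the controls and compare that difference between genotypes. Following how each concentration arises shows why this fails.

Write the concentration as C(g,t) = B(g) × F(g,t). Here B is output from infection alone in genotype g, and F is the fold effect of IFN-β given t hours earlier.

In wild-type cells, F should be below one at 1 h but above one at 11 h. Long pretreatment enhances p40, and TNF-α more modestly, even while IL-10 rises. Averaging therefore cancels opposing effects, and a percentage with that average as its denominator can take almost any value.

1. Split the data by lead time, checking that washout and harvest were handled alike.
2. Calculate F = C/B using matched infected controls. This removes the higher baseline of IL-10-deficient cells.
3. At 1 h, define suppression as S = 1 − F. The share lost without IL-10 is 1 − S(deficient)/S(wild type). Expect a large share, but treat it as descriptive because pathways can interact.
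4. At 11 h, report the two F values side by side. If wild-type F exceeds one, there is no net suppression to apportion.
5. Confirm the pattern with leads of 12, 8, 4, 2 and 0 h, infecting and harvesting together. Simultaneous addition must suppress p40 in that run. Independent repeats supply the uncertainty and the point where F crosses one.
6. Measure IL-10, TNF-α and IL-1β alongside. IL-10 should increase at both ends of the series, while IL-1β suppression should fade without changing sign.

The meeting thus needs one answer per schedule. Enhancement would justify looking beyond IL-10-mediated suppression, but it should be reproduced first, since the evidence is sparse and priming remains a hypothesis. Interferon receptor knockouts cannot supply B, because losing endogenous signaling itself lowers p40 when IFN-γ is absent.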